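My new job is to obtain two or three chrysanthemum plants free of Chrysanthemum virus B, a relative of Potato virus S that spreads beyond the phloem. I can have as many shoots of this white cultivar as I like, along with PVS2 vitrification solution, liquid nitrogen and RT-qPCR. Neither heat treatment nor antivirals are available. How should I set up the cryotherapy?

I would normally tune each step for the best recovery. But this procedure cures by letting some cells die, and recovery says nothing about whether the right ones did. The kindest conditions probably shelter infected cells along with healthy ones. If I pick the PVS2 time that way, I could spend months raising vigorous, infected chrysanthemums.

Logic alone won't tell me which way to move. For virus S in potato, cutting the time reduces regrowth and cures nothing, and going somewhat longer doesn't help either. Clean plants turn up at extreme exposures, around 135 minutes at 22°C, where just 3–5% regrow, and only if the tips are also frozen. That rests on little evidence and may not carry over to my crop.

So I'll run a time series, extending well past the optimum until only a few percent of frozen tips make organized shoots. Then I'll freeze several hundred at that time and a small set at the optimum. If the suspicion is right, the clean plants should come from the long exposure. I'll assay both groups at three months and repeat the negatives after three months under glass.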